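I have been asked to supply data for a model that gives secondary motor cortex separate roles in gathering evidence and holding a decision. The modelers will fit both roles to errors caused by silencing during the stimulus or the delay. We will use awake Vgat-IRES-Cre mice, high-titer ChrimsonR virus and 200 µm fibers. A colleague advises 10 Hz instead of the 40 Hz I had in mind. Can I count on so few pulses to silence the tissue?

Yes, for neurons near the fiber in this preparation. Pulses of 2 ms at 10 Hz suppress them completely, so 40 Hz has no local silencing to add.

What it would add is inhibition that continues once the light is off. If that ran from the stimulus into the delay, errors in holding the decision would go into the table as errors in gathering evidence. The model could then fit well while giving the cortex the wrong role. Slow circuit recovery might explain the persistence, as might GABAergic cells that keep firing after each pulse, but neither idea has been tested.

I need to allow at least two months for expression, use 635 nm light, and measure 2 mW at the patch cable tip. If the modelers later want the lateral superior colliculus, I will give it 20 Hz at the same width and power, since lower rates leave it partly active.

My yes does not cover distant cells, weaker expression, another opsin or light through the skull. If our preparation changes, this is what I will do.

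First, I will make optrode recordings in awake mice whose expression matches the behavioral group. I will shuffle no-light trials with trains at 5, 10, 20 and 40 Hz, about 20 of each, making every train as long as the task epoch and letting firing recover fully between trials.

Next, I will drop the cells that light excites, because their spikes would hide the suppression. For the rest, I will compare firing during and after each train with the no-light trials. That shows whether inhibition persists, though not why.

Finally, I will slow the train if inhibition persists, and speed it up if spikes return between pulses. If every rate fails one way or the other, I will adjust power or pulse width.

For the mice as planned, I am setting 10 Hz.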